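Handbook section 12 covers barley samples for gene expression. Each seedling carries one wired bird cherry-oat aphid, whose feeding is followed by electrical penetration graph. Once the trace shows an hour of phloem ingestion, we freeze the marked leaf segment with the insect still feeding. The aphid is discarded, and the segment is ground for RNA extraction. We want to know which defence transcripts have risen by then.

The segment will be ground, so stylet position is never read. Pouring from the opposite leaf face matters when embedded stylets must mark a cell, since a direct stream tends to pull them out. Here, freeze directly.

1. Pour liquid nitrogen straight onto the feeding site, because prompt freezing preserves transcript levels.
2. Cut the segment into a nitrogen-cooled mortar, so that it cannot thaw.
3. Remove any remaining aphid with chilled forceps, to limit insect RNA.
4. Grind the tissue frozen and add lysis buffer, which inactivates ribonucleases.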